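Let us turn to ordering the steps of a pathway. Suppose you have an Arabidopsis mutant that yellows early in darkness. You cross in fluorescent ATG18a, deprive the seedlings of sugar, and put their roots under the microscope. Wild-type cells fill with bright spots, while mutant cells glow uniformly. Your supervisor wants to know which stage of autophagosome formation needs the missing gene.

Most people answer "recruitment," but spots reveal only clustering. ATG18a could be accumulating on membranes too small and scattered to see. So starve seedlings exactly as before, grind the roots without detergent, and spin down the membranes. Blot total, soluble and pelleted material, comparing the pellet's ATG18a-to-membrane-marker ratio between genotypes. Do likewise for ATG5, and assess ATG8 lipidation on a separate urea gel. Depleted pellets with steady totals support failed recruitment or retention. Retained proteins with reduced lipidation suggest a block after binding. If both persist, suspect an assembly defect that spares lipidation.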